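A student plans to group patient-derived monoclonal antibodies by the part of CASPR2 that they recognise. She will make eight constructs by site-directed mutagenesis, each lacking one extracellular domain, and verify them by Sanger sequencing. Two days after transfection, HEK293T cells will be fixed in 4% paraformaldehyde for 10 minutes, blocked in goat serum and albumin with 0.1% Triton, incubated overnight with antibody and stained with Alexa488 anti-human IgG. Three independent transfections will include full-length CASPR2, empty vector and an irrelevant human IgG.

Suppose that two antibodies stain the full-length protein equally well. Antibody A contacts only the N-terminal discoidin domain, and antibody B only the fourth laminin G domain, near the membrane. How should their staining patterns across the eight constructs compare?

Let's sketch CASPR2 as a chain, with discoidin at the N-terminus and laminin G4 near the membrane, and remove one piece at a time. Each antibody must lose binding when its own domain goes. Could it also lose binding when another goes?

For that, the deletion would have to unfold the epitope's domain or remove most of the protein. Discoidin and laminin G domains are largely self-contained folding units, so with deletions at domain boundaries, and the signal peptide and reading frame preserved, we'd expect at most some variation in brightness. A deletion could hold protein in the endoplasmic reticulum, but we're permeabilising with Triton, so that pool remains accessible. Fixation isn't a serious worry either, since both antibodies already stain the fixed full-length protein.

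We should therefore see A stain seven constructs and fall to background only on the discoidin deletion, while B stains seven and falls to background only on the laminin G4 deletion. Each antibody also confirms expression of the construct that the other fails to stain. Some mutants may look dimmer or more intracellular, but the reciprocal patterns should place the two antibodies in separate, correct groups.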